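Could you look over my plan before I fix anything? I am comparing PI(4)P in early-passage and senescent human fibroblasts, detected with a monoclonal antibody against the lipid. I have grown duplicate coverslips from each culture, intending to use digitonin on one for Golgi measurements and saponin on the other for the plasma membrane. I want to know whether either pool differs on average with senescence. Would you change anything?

Keep your duplicates. Splitting by detergent becomes an unnecessary loss when the stain is purified SNAP-P4C, which reveals both pools and endosomes in a single cold saponin preparation. You are using an antibody, so each detergent largely misses one pool and you need both protocols.

Run your digitonin procedure for the Golgi and your saponin procedure for the surface, processing young and senescent cells side by side. Measure background-subtracted intensity inside marker-defined regions, then compare the two ages within each procedure. Report the results as two separate population comparisons.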